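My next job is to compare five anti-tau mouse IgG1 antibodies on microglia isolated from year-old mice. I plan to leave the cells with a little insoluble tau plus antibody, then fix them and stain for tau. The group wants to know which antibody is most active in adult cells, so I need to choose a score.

I shouldn't assume brighter is better, because staining reflects entry minus loss. In neonatal mouse microglia continuously given low-dose insoluble tau, active IgG1 antibodies dim the cells, and preventing Fcγ receptor engagement can push staining above control. That pattern isn't established for adult cells, so I'll first run the complexes with and without anti-CD16/CD32. If blockade dims my cells, brightness is a reasonable measure of receptor-dependent activity. If it brightens them, I'll rank by net lowering of staining, calculated as 1 − candidate/isotype control within each preparation.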